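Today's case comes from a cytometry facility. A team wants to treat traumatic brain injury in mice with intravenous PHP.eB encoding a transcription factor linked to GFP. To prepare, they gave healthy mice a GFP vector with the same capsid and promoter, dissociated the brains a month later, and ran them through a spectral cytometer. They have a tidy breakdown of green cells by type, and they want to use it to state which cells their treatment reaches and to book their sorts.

That breakdown describes a different vector in a different brain. PHP.eB enters through endothelium, which both injury and cargo can alter. Stroke can take endothelium from a few percent of reporter-labeled cells to about half, yet with NeuroD1 aboard it can be nearer one in a hundred. The evidence covers few designs, so this team must measure its own.

First, and above all, put the exact therapeutic construct into injured mice at the planned dose, route and time. Run injured and healthy reporter groups alongside. If the factor might change cell identity, keep it in and add independent lineage tracing.

Second, collect around day 3, day 7 and the endpoint. Waiting a month misses transient expression in endothelium and astrocytes.

Third, reserve tissue for sections, since dissociation recovers cell types unequally. Stain GFP and cargo protein with CD31, NeuN, GFAP, Iba1 and Olig2. Include the capsid's receptor, Ly6A, although its link to these shifts is only correlational.

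Fourth, count the lesion core, its border and the opposite hemisphere separately. Give densities as well as percentages, because a smaller lesion changes what you sample.

Fifth, book sorts from each vector's own numbers. Animals per pool equals cells required divided by the product of green cells recovered per animal and the target fraction. Confirm that yield on the cytometer. If green endothelium is scarce, consider sorting on CD31 regardless of GFP. Comparing total green pools would mix treatment effects with differences in cell type.

Sixth, test apparently negative populations for cargo RNA and vector genomes. A dark cell may still carry the message and respond to it.

Finally, remember that counts cannot tell you whether labeling changed through barrier crossing, silencing, weaker expression or cell loss. And this map will not transfer to primates, which lack this Ly6A entry route.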